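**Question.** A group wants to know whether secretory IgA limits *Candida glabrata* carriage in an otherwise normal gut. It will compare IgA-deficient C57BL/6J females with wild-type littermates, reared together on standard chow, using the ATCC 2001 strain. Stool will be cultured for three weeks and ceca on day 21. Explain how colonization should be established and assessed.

**Model answer.** Separate breeding histories often confound such comparisons, but these animals are littermates reared together.

The harder problem is that the factor under test acts within a living community, which the setup could disrupt. When establishment is eased by knocking back resident organisms, any effect that works through them, or shows only under their pressure, can shrink.

IgA might restrain the yeast by shaping its bacterial competitors, or by imposing a handicap that matters only in their presence. Antibiotics could therefore give both genotypes similarly high burdens, and the group would wrongly dismiss IgA.

Untreated colonization is possible, although unreliable across laboratories. A single dose of 10⁸ cells can sustain approximately 10³ CFU/g in the cecum for 21 days, on evidence from one facility. In others, similar doses can be lost within 2–6 days, and the cause of the difference is untested.

The group should first give that dose to several cages of its own wild-type mice on plain water, keeping saline controls apart. It should culture weighed stool on days 1, 3, 7, 10, 14, 17 and 21, discounting early counts as possible transit. Undiluted homogenate is essential, because 0.1 mL from 50 mg in 1 mL yields only five colonies at 10³ CFU/g. If most mice plateau and finish positive, with negative controls, the genotypes can be compared by both log CFU/g and the proportion still colonized.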